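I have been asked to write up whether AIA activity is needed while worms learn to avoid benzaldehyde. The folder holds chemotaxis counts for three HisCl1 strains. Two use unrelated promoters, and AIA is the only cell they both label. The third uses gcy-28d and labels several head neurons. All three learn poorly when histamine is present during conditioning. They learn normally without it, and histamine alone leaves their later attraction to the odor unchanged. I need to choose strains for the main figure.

Two independent restricted drivers already impair learning, and they share only AIA. Narrow expression would worry me if those worms had learned normally, since other neurons might be covering for the silenced pair. I would then keep the broad strain, knock down its HisCl1 in AIA, and look for recovery. Here there is no negative result to explain, so I can skip those constructs. I will feature both restricted strains, test each odor-by-histamine interaction by two-way ANOVA, and report that AIA activity is needed during conditioning in this assay.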